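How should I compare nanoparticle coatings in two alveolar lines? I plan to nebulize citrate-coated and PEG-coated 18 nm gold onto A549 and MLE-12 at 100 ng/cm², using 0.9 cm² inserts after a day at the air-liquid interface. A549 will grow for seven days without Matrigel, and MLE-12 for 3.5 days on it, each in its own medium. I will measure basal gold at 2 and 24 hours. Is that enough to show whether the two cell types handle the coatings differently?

**Best answer:** You also need to know how much liquid lies on the cells. Grown your way, MLE-12 carries about 70 µm and A549 less than 10 µm. Even after nebulizing adds around 14 µm, the difference is about fourfold, so your particles start at different concentrations and distances from the cells.

With citrate gold, expect MLE-12 to pass much less at two hours and both lines to reach about 2% by 24 hours. Depth probably causes that lag, although slower uptake could too. Whether PEG-coated gold lags is an open question, so run the transport checks for each coating.

1. Just before exposure, pipette the surface liquid from about ten spare inserts per line. Depth in µm is 10 × volume in µL ÷ area in cm². Report very thin films as "under 10 µm."
2. If the depths match, seek another explanation for any lag. Otherwise, top up some shallow cultures to match the deep ones. Adding 60 µm takes 5.4 µL on your inserts.
3. Dose these alongside untouched cultures of both lines, and compare two-hour transport with and without the top-up. This is the comparison that matters most.
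4. At 2 and 24 hours, collect the surface fraction with two 300 µL PBS rinses, and collect cells and basal medium separately. Together they should hold roughly 75–80% of the gold deposited in empty wells. This locates the particles, but cannot distinguish late arrival from slow uptake.

Is matching depth sure to make the lines comparable? No, it has yet to be shown to work, so you must see the gap close yourself.

If the top-up changes nothing, turn to the cells, their secretions or the Matrigel. If it creates a lag, compare your coatings at equal depth, and confirm that the gap between lines closes before relying on that design.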